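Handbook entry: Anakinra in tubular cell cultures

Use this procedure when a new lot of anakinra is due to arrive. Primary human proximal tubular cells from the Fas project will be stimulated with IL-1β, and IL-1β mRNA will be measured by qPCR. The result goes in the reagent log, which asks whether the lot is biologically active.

1. Use IL-1β mRNA as the readout. Its suppression can mislead when taken as proof that Fas is blocked too, but the log makes no claim about another gene.
2. Run vehicle, anakinra alone, IL-1β alone, and both together at the usual doses, so that inhibition can be distinguished from a baseline shift.
3. Include IL-1β with a trusted lot, so that a failed assay is not blamed on the delivery.
4. If the new lot strongly suppresses induction in healthy cells, record it as active and release it.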